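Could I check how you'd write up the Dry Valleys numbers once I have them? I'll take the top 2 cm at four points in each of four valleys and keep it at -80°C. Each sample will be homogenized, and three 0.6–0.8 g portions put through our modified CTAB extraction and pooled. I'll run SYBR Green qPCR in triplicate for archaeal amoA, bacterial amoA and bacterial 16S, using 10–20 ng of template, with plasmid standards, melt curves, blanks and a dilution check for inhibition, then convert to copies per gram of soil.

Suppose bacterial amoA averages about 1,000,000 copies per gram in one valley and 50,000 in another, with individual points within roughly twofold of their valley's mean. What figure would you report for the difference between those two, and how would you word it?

The ratio is 1,000,000 over 50,000, or 20, so I'm asking what besides gene abundance could differ between those valleys.

Small portions of soil can give uneven DNA yields, but homogenizing and pooling three extractions damps that. Whatever noise remains is already included in the twofold spread among points. Even the low end of the richer valley, about 500,000, is five times the high end of the poorer one, about 100,000. Random extraction noise can't plausibly produce that gap.

A consistent difference in recovery wouldn't cancel, for instance if one valley's soil were saltier or bound more DNA. It might shift the ratio by roughly two- or threefold, but erasing it would take a twentyfold bias at all four points, and nothing here suggests that. The dilution check covers inhibition, and any error in the shared plasmid standard largely cancels. I'd look at amoA relative to 16S as supporting context, since general DNA loss would lower both, although lower total biomass would too.

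Assuming the controls pass and each sample is scaled by its own DNA yield and soil mass, I'd report about 20-fold: "Bacterial amoA abundance in the top 2 cm was approximately 20-fold higher at the sites in valley A than in valley B (means of 1 × 10⁶ and 5 × 10⁴ copies per gram of soil; four points per valley)." I'd give the ranges, state whether mass is wet or dry, and keep the wording to gene copies, since these aren't cell counts or nitrification rates.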